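Under blue light, the catalyst deazaflavin oxidises the solvent DMSO and hastens its own destruction. Comparing it with an iridium catalyst in a DMSO-rich mixture, chosen to dissolve the iridium, therefore understates its activity.

Gait researchers measure how quickly similar strides diverge by fitting a rising curve. The rise lasts longer for some signals than others, so one fitting window includes a plateau here and misses part of the rise there. In both fields, a uniform choice treats unlike subjects unequally.

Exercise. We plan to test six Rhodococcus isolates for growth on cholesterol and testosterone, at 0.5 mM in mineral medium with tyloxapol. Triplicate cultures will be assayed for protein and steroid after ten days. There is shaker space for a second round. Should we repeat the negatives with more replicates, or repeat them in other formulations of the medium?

Solution. Twelve different pairings share one additive, just as the catalysts share a solvent and the signals a window. Any pairing that it doesn't suit will look inactive, and replication will only reproduce that false negative.

Change the formulation. For unknown reasons, each strain–steroid pair has its own carrier requirement, which cannot be read from solubility or from growth on the other steroid. Tyloxapol and methyl-β-cyclodextrin are not interchangeable. Retest every negative both without carrier and with 0.5–1.5% methyl-β-cyclodextrin, at a level the isolate tolerates, including steroid-free and uninoculated controls. Reproducible net growth with steroid removal in any one formulation counts as a positive.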